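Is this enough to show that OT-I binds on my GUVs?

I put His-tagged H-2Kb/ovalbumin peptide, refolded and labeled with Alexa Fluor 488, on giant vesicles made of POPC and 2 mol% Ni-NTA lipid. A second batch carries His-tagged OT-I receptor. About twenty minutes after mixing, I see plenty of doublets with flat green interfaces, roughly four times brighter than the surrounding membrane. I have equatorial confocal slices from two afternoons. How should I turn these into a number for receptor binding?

First leave out the OT-I vesicles and look again. Refolded, dye-labeled class I pMHC can stick to itself across two membranes, so some of your doublets may contain no receptor. A likely reason is that anchoring crowds and aligns the molecules until weak interactions cooperate.

1. Image each protein separately at your working loading, and repeat this for every new prep. A reasonable start is 1.25–2.5 pmol on about 1.6 µg lipid in 200 µl, incubated for 30 minutes.
2. Run CD2 alone, which should stay even, and CD2 vesicles plus CD58 vesicles, which should form enriched contacts. Many tagged, labeled proteins do not self-bind, so a clean CD2 sample cannot vouch for your Kb.
3. Subtract background and use mean intensities to get R = I(contact) / [I(free A) + I(free B)]. Overlap alone gives 1. Your fourfold brightness would mean R = 2 if both partners were equally coated with Kb. Confirm that a lipid dye gives about 1, and compare means from three or more preparations.
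4. Give the OT-I vesicles their own lipid color. Report Kb–Kb and Kb–OT-I pairs separately, because pooling credits the receptor with contacts it never made.
5. If you move on to T cells, photograph existing patches first and dilute the vesicles if you need even coats. Divide each cell contact by the free membrane of that single vesicle, avoiding its other junctions.
6. Confirm recognition with a weaker peptide on Kb and a readout such as ZAP70 recruitment. A self-binding batch can still pass, so keep yours.

Only one lab's evidence supports this effect, and native association hasn't been separated from refolding, dye or aggregation. To investigate, try freshly size-excluded protein, mostly unlabeled protein and a density series.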